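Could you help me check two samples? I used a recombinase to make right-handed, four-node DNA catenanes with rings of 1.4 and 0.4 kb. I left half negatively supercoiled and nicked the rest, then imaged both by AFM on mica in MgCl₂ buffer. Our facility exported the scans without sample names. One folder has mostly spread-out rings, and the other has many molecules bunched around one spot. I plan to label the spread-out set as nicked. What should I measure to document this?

That assignment could well be backwards. On mica with Mg²⁺, small supercoiled rings lose most of their plectonemic crossings as writhe shifts into twist. Meanwhile, right-handed linking induces positive writhe. A nicked large ring readily folds into a positive loop encircled by its partner, whereas negative supercoiling opposes that fold. Your bunched set is therefore more likely to be nicked.

1. Verify the leftover samples on a gel and reimage labeled aliquots. Let this settle the names, because the reversal is known for only one geometry and its mechanism remains provisional.
2. Include nicked and supercoiled unlinked plasmids in the same buffer. If the supercoiled control keeps only a few self-crossings, expect more clustering in the nicked catenanes.
3. Count each catenane's crossing regions and the branches leaving them. Score it as open, clustered, taut, bow-tie or unclassified before discarding anything untraceable, or you will selectively lose bunched molecules.
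4. Match the class proportions in each folder to those of your labeled aliquots.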